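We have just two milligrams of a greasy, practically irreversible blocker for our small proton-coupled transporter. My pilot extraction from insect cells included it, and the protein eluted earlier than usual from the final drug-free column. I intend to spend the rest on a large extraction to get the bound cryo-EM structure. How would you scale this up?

Reserve your blocker for the purified transporter, starting at 100 µM, in molar excess, for two hours on ice. Even reputedly irreversible compounds can be missing after drug-free purification, while binding may still proceed without a proton gradient.

Earlier elution demonstrates neither occupancy nor self-association, because the transporter may have picked up insect proteins. Identify that fraction by mass spectrometry before spending more compound on extraction.

Experience varies between laboratories, so leave one aliquot without the final addition and compare pocket density in the two maps.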